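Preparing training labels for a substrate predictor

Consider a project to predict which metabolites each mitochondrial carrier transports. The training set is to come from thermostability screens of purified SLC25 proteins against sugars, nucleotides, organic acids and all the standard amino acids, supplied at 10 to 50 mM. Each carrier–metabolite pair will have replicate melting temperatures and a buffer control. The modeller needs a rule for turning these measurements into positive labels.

A label should depend on how a metabolite affects other carriers as well as the one being labelled. At these concentrations, glycine and alanine raise the melting temperatures of carriers whose substrates are unrelated to them. A rule that marks every significant rise as positive will therefore enter false substrate pairs, and the model may learn that small, neutral amino acids suit much of the family. A test set labelled by the same rule would reward that mistake. More replicates will not help, because the shifts are real.

Build the labels as follows.

1. Treat the first screen as a list of provisional hits.
2. Choose several reference carriers from the family, with established substrates unrelated to the compounds being judged.
3. Obtain triplicate melts for each hit, and for glycine, at 10 and 50 mM on both the target and the references. Buffer, detergent and lipid must match. Where existing records lack this comparison, leave the pair unlabelled until it is measured.
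4. For each protein, compound and concentration, calculate the shift as the mean melting temperature with compound minus that protein's mean without compound.
5. Set the target's shift beside the reference shifts at the same concentration. Mark the pair as a candidate when the shift occurs only on the target or is clearly larger there.
6. When the references move about as much, record that the shift gives no evidence of a substrate. Do not turn this into a confirmed negative, since transport has not been measured.

Resist simplifying the procedure to a one-degree threshold or a constant correction. Real substrates can give less than two degrees, and the response to glycine or alanine may vary between proteins. Deleting both amino acids is also unwise, as it would discard any carrier that really prefers them.

For this training set, withhold positive labels from shared shifts, send the selective pairs to transport assays, and enter those confirmed as transported substrates.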